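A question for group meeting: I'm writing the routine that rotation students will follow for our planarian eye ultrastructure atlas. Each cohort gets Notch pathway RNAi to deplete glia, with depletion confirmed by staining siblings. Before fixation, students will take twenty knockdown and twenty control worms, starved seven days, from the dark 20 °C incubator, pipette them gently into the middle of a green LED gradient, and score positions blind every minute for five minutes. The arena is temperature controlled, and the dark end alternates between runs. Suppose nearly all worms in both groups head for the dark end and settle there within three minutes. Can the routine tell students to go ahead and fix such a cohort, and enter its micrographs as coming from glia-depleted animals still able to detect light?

Your worms come out of a dark incubator, get picked up in a pipette and land in the middle of a lit arena, so my first thought is that handling alone will set them moving. But that gives them no direction. Worms unable to sense light might wander or stop against a wall, but they wouldn't nearly all choose the dark end. Could they be following something else? Temperature is controlled, and alternating the dark end argues against a tilt, a favored corner or old mucus trails. Blind scoring takes care of student expectations.

Next I wonder whether they could be responding without their eyes, since planarians do have light sensitivity across the body. That response is mainly to near ultraviolet, though, whereas avoidance of green light depends on the eyes, so your LED suits an eye atlas.

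Dark adaptation and a strong gradient might let a worm with weakened vision pass, and scoring once a minute could miss a modest delay. That would matter if you were claiming normal sensitivity or speed. You're only claiming that they can still detect light, and a worm with reduced vision that finds the dark end has done so.

Could the responders simply have escaped knockdown? With depletion confirmed in siblings and nearly all twenty responding, a few escapers can't explain the result, and your label describes the cohort. Notch RNAi may affect other cells too, but the label doesn't attribute any structural change to glial loss. Finally, light can alter photoreceptor membranes, but five minutes of ordinary green illumination is unlikely to injure them, and controls get the same exposure.

So yes, I'm confident the routine can tell students to fix such a cohort and enter its micrographs as coming from glia-depleted animals still able to detect light.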